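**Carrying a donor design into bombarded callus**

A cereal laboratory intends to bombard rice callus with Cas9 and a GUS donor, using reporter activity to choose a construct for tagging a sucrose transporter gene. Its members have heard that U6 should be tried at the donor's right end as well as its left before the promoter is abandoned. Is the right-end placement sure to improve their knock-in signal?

No, but it is the leading candidate. In infiltrated Nicotiana benthamiana leaves, right-end U6 raises knock-in signal about fourfold, and left-end U6 gives no detectable gain. Right-end donors also produce stable knock-ins in rice. The difference between the ends, however, is established only in transient assays at NbPGK, so both belong in a trial with another species and delivery method. Testing the left alone risks rejecting a useful promoter, and testing both costs one extra construct.

The laboratory should build a promoterless donor, a forward left-U6 donor and a reverse right-U6 donor. Each needs 1-kb arms, in-frame GUS containing an intron, two flanking release sites and synonymous changes at guide sites within the arms. All three go into the same Cas9 and guide vector. Matched callus is then bombarded with each donor, with and without nuclease, because unintegrated DNA might contribute signal.

After three independent experiments, the laboratory should compare nuclease-dependent GUS with that of the promoterless donor and regenerate from the placement with the greater gain, expecting the right end.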